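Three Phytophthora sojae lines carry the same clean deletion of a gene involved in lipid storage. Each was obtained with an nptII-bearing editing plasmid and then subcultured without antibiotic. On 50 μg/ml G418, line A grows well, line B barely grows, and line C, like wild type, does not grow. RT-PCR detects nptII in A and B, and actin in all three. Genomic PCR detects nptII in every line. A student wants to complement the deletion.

Most people would first look for a different marker, since every line still contains nptII.

Question 1: Is a different marker necessary?

It probably is not. Line C has lost both transcript and resistance, and a fully silenced copy does not prevent fresh nptII from working. Another selection would be needed if background persisted or if nptII itself had replaced the gene.

Question 2: Why is line B not good enough?

Its marker is still partly active. Many of its protoplasts could form colonies without receiving plasmid, hiding the real transformants among false positives.

Question 3: How should the student proceed with line C?

Experience with this method is slight, so she should first show that mock-transformed protoplasts regenerate well without drug and form no colonies on G418. She can then introduce fresh nptII and the gene, with synonymous changes at the guide sites, and select at 50 μg/ml. Before examining lipids, she should purify single-zoospore lines, genotype them, and compare the restored transcript with wild type at the stage of normal expression.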